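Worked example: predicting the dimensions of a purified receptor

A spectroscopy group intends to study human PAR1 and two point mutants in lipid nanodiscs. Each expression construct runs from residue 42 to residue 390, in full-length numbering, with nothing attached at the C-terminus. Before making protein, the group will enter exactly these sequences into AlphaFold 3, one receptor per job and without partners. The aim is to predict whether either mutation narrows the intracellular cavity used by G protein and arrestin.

A width is easiest to interpret when the space being measured is empty. With partner-free human PAR1 that retains its whole C-terminus, AlphaFold 3 frequently places the disordered tail in the intracellular cavity. Such inputs call for locating the tail and, if it enters, predicting again without it to see whether the widths change.

These constructs, however, stop at residue 390, shortly after helix 8, the short helix that follows the last transmembrane segment. The stretch that would enter the cavity is absent from both the input and the protein to be purified. The ordinary procedure therefore applies.

1. Prepare the three sequences as designed. Keep all prediction settings the same, so that the mutation is the only difference between jobs.

2. Run 20 seeds with five models each, giving 100 models per construct. A single top-ranked model would conceal the variation among predictions.

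3. Convert the residue numbers. The output counts the first submitted residue as 1, so subtract 41 from each full-length position. Residues 200, 314, 290 and 375 become 159, 273, 249 and 334.

4. In every model, measure the alpha-carbon distance from full-length residue 200 to 314, and from 290 to 375. Each distance is the square root of the summed squared differences in x, y and z.

5. Plot each distance as a distribution for each construct. Give the median, the spread and the proportion of narrow models, using one definition of narrow throughout.

6. State the construct boundaries with the results. Present any difference as a hypothesis, since the frequency of a shape among models is not its equilibrium population in a nanodisc.

The group should submit the three sequences as they stand and take any predicted narrowing forward to spectroscopy.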